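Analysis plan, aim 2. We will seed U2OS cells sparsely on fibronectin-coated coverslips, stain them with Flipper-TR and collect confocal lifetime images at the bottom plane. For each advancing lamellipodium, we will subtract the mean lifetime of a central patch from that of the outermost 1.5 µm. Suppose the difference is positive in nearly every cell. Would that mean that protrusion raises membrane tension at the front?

The 1.5 µm band lies within a high-lifetime rim, 1–2 µm wide, that U2OS cells on glass show even at retracting edges. It probably reflects upward-curving membrane entering the optical slice. A positive difference alone would therefore not establish protrusive tension.

We will instead profile at least 10 µm inward from advancing and retracting edges, fit slopes excluding the outer 2 µm, and repeat in cells still spread after 30 min in 1 µM latrunculin A. We will report an actin-dependent protrusion gradient only if the extended decline distinguishes advancing edges and disappears on arrest.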